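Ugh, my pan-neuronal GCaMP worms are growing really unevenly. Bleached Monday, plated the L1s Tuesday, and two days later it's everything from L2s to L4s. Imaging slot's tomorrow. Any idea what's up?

My best bet is the transgene. Strong pan-neuronal GCaMP often slows development, and unevenly, especially from an extrachromosomal array. You can probably still make tomorrow's slot, though.

Today, pick fluorescent L4s onto fresh seeded plates, two or three times as many as you need, and keep them at 20°C for young adults tomorrow. Match them by vulval shape and choose ones that move normally. If you need L4s, pick late L2s to early L3s and restage in the morning. Check brightness as you go, because the fastest growers may be the dimmest or have lost the array.

That look under the fluorescence scope is also your quickest diagnosis. If the small worms are consistently brighter, expression is the likely cause. Maintain the line from healthy, moderately bright animals, and if it stays troublesome, outcross an integrant or switch to a lower-expressing line.

If brightness doesn't track size, I'd next suspect the synchronization. Harsh bleaching or a crowded, poorly aerated hatch leaves L1s that recover unevenly, and unhatched eggs or dead embryos on Tuesday would point that way. Stop bleaching as soon as most adults break open, usually four to six minutes, wash three or four times in M9, and rock for 16 to 20 hours at 20°C at no more than about five eggs per microliter. Any food in the hatch tube also lets early hatchers get ahead.

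The other candidate is the plates. Look for an exhausted lawn, contamination, or small worms stranded away from the food, and move your picks to clean plates either way. A few hundred L1s per well-seeded 6 cm plate is comfortable.

Next time, bleach N2 alongside. If both are ragged, it's the prep or plates, and if only the GCaMP worms are, it's the strain. You can also skip bleach by letting 20 to 30 adults lay for two hours, then picking L4s the day before imaging.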